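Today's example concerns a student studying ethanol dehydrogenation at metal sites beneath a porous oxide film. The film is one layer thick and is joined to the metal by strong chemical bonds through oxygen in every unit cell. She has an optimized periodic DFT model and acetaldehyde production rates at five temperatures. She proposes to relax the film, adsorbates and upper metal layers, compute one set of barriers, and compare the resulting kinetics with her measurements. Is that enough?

Yes, it is. Recall when a covering film causes trouble. If it is held only by weak forces, we seldom know where it sits over the metal during reaction. An optimizer can slide the whole sheet to suit each intermediate, whether or not the real sheet would move. In that situation we calculate two pathways, one fully relaxed and one with the film held laterally but free to rise, and take both through the kinetics.

Now look at how her film is attached. It is chemically bonded in every unit cell. Those bonds establish its alignment with the metal, and they are already in her model. A second, pinned series would spend computer time on an uncertainty she does not have.

So she goes ahead as proposed. She relaxes each state and connects the states with nudged elastic bands, including ethanol passing in through the pores and products passing out. Then she converts the free energy barriers to rate constants, solves one kinetic model, and compares it with her five measured rates.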